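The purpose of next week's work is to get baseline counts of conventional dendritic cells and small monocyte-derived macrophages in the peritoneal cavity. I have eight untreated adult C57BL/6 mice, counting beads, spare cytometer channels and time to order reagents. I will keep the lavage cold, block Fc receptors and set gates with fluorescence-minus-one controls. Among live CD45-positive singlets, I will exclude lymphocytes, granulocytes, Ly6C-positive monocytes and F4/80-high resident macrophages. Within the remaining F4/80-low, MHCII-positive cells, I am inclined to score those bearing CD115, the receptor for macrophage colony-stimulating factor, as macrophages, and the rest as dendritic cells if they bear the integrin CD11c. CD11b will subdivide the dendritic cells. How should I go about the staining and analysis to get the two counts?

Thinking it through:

The two counts hinge on CD115, so I need to know whether anything other than a macrophage carries it in this gate. It does appear on other cells. The receptor is expressed by dendritic cell precursors and by some CD11b-positive conventional dendritic cells, including those in the peritoneal cavity. These are also F4/80-low and MHCII-positive, so they would pass every earlier gate and be scored as macrophages. Would CD11c or CD11b rescue them? No, both occur on small macrophages too, and the CD115 decision has already been made. Fluorescence-minus-one controls show that staining exceeds background, but say nothing about lineage.

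Would the error be large enough to matter? Suppose there were equal numbers of each population and a third of the dendritic cells carried CD115. A true ratio of one to one would read as two to one, with the loss concentrated in the CD11b-positive subset. All eight mice would share that bias, so the result would look reassuringly consistent.

Could real macrophages be hidden instead? CD115 is lost from the surface when cells warm up or become activated, but cold lavage from untreated mice limits that, as well as losses through sticking to plastic. Could B cells, abundant here and MHCII-positive, masquerade as either population? The lymphocyte exclusion removes them, while singlet gating and Fc blocking deal with most attached cells and stray antibody binding. Those parts look sound.

I would keep the upstream gates and bead counting, but stop letting CD115 decide identity. I am confident the overlap is a real risk, though unsure of its size in these mice. Use the spare channels for CD26 and CD64, scoring CD11c-positive, CD26-high, CD64-negative cells as dendritic cells regardless of CD115, and CD115-positive, CD26-low cells as macrophages, with CD64 as supporting evidence. Since surface markers can still overlap, check that boundary in a pilot aliquot stained for the dendritic cell transcription factor Zbtb46. Then subdivide by CD11b and report any unresolved cells separately.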